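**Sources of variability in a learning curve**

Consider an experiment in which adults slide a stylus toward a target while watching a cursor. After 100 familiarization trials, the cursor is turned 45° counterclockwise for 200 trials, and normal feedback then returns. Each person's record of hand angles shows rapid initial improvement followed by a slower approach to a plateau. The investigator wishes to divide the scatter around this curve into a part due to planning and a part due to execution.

The conventional two-rate fit assigns each noise source a fixed variance, and so cannot represent the extra scatter of early learning. It may overestimate execution variance by roughly half and miss most fast planning variance, with no visible damage to the mean curve.

A better starting point makes the planning covariance of the slow and fast states

Q = diag(s², s² + κ²x_f²).

Here x_f is the fast state, and κ sets how steeply its noise grows. Parameters are estimated per person by maximum likelihood, using a Kalman filter in which execution noise affects both the reach and the subsequent correction.

Rising variance could also mean that large errors degrade execution. One therefore fits a competitor with κ = 0 and execution variance σ² + λ²(previous error)², as well as the conventional model. Since AIC differences can be small, subtract the noise-free trajectories and follow the group's mean residual lag-one autocovariance through windows of about 21 trials, doing likewise for simulations of each model. Retained planning noise pushes this curve upward, while corrections of execution noise pull it downward.

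Evidence for scaling is confined to healthy adults and one rotation size, so this comparison belongs in each new analysis.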